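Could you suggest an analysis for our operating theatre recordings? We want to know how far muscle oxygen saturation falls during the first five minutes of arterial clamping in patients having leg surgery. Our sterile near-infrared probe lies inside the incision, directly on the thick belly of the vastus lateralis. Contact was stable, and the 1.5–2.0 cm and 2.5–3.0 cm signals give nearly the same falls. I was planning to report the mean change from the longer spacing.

Your plan is sound. Matching signals can mislead in recordings made through skin, where fat may dilute the change at both spacings. Your probe was directly on muscle, so there is no overlying fat thickness to measure or adjust for.

For each patient, subtract saturation at five minutes from the stable value before clamping. Report the mean fall at the longer spacing with its confidence interval, and mention that the shorter spacing gave much the same answer. Include the placement inside the incision in your methods.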